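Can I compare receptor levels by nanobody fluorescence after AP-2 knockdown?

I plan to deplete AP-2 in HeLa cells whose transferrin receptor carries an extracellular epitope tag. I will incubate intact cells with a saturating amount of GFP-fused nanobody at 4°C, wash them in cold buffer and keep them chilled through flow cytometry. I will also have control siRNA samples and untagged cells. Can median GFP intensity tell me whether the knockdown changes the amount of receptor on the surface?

Best answer: Yes, it can. This kind of readout becomes misleading when nanobody is available while cells are taking up receptor. In living C. elegans, for example, AP-2 loss dims a secreted-nanobody reporter for DMA-1 in PVD neurons. Internalized label probably provides most of that reporter's signal, although lower expression, surface delivery or nanobody supply could also account for the dimming.

Your cells stay cold from labeling to measurement. That prevents uptake, and their intact membranes keep the nanobody away from internal receptor. The specific fluorescence therefore comes from receptor that was on the surface when you chilled them.

Gate on single cells that exclude a viability dye, and keep the cytometer settings constant. Subtract the median of identically stained untagged cells from each sample's median, then divide the knockdown value by the control value. Confirm that AP-2 was depleted, and repeat with independent transfections. A ratio reproducibly above one means more surface receptor per cell, and one below it means less. Go ahead and report that ratio as relative surface abundance.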